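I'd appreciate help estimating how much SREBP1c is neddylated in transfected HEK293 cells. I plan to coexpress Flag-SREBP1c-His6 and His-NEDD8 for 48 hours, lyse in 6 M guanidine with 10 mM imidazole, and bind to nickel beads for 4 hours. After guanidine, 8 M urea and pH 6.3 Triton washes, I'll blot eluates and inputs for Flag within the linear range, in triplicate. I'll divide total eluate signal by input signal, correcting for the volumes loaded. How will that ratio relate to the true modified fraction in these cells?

I first need to work out what the nickel will hold. The method relies on SREBP1c reaching the beads only through attached His-NEDD8. But this construct is Flag-SREBP1c-His6, so every full-length molecule carries its own nickel-binding tag. Guanidine and urea leave that interaction intact, and 10 mM imidazole and pH 6.3 washes are chosen to retain His-tagged proteins.

How do the two routes compare? Suppose, for illustration, that 2% is neddylated and the beads recover 50% of tagged protein. From 100 units of input, I get 1 modified unit and 49 unmodified units. The ratio reads 50%, a 25-fold overestimate, and it would barely move if neddylation vanished. Extra His tags might help conjugates survive washing, but even 2% retention of the unmodified protein would match their entire possible signal.

Would bead saturation help? Roughly 50 μL of resin binds hundreds of micrograms or more, against probably micrograms to tens of micrograms of tagged protein, so I expect spare capacity. Saturation would only lower recovery anyway. Unmodified protein will run below the conjugates, which gain about 9 kDa per NEDD8, but summing the eluate signal discards that distinction.

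The ratio will therefore mostly measure nickel recovery of SREBP1c and probably greatly overstate the modified fraction. I would use Flag-SREBP1c without His6, keep His-NEDD8, and include a control lacking His-NEDD8. I'd then divide the shifted eluate signal by total input, correcting for volumes and for capture efficiency estimated from depletion of His-NEDD8 conjugates in the flow-through. With the present construct, the best approximation is shifted signal over total Flag within one lane, provided the bands resolve and are confirmed as NEDD8 conjugates. Either estimate applies to NEDD8 overexpression, which can drive conjugation through the ubiquitin machinery, so I'd check that the bands disappear with MLN4924.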